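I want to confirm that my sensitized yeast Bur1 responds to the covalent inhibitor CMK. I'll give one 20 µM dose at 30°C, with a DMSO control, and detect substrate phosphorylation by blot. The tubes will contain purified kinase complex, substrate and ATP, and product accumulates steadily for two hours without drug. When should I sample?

Best answer: One dose and a long wait can hide an effect that wears off, much as a monkey cell's brief interferon burst is missed if you trap the protein too late. But something has to undo the effect.

In liquid yeast cultures, CMK inhibition can lapse within a cell cycle, probably because cells make new kinase as free drug disappears. Hence the use of 10 µM agar or 15-minute samples. Results are mixed, so people using cells should check.

Your purified mixture cannot make kinase, and covalently blocked molecules stay blocked. Preincubate with CMK or DMSO, start with ATP, and take one endpoint within your linear range, say at an hour.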